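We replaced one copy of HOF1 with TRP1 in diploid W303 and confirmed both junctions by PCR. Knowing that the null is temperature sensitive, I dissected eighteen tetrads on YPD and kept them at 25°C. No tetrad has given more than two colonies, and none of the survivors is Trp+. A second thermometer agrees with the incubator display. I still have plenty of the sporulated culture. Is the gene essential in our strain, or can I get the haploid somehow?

You can probably get it by changing the plates. In W303, hof1Δ spores die on rich medium at 25°C, yet most form colonies on synthetic glucose medium at that same temperature. Your pattern shows only that the deletion is lethal under the conditions you used. Extra adenine will not rescue it on YPD, and further cooling saves only some spores.

1. Make synthetic complete plates with 6.7 g yeast nitrogen base containing ammonium sulfate, 20 g glucose and 20 g agar per litre. Add complete supplements that cover adenine, histidine, leucine, tryptophan and uracil. Leave the tryptophan in, because you need the wild-type sisters as controls.
2. Digest more of your asci in the normal way and place the spores directly on this agar. This is the step that matters most, since a later transfer cannot revive dead spores.
3. Hold the plates at 25°C or just under. The mutant spores fail at 30°C even on synthetic medium. Start by allowing four to seven days, and expect the mutants to stay smaller than their sisters.
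4. Patch onto synthetic complete agar and score TRP1 on synthetic agar without tryptophan, both at 25°C.
5. Calculate recovery as Trp+ colonies divided by Trp− colonies, which should approach one. If it remains low, divide tetrads from one sporulation between rich and synthetic plates, each at 25°C and at a cooler temperature, and adopt the condition with the best ratio.
6. Promptly freeze several independent mutants of the typical small size. Pass over any exceptionally healthy colony, which may have adapted or picked up a suppressor.
7. Use synthetic medium at 25°C for stock cultures and later crosses. A habitual overnight in YPD can leave even an established mutant chained, sick or lysed.

Nobody knows why rich medium has this effect, and some other backgrounds tolerate the deletion better, so record the background and medium with your result.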